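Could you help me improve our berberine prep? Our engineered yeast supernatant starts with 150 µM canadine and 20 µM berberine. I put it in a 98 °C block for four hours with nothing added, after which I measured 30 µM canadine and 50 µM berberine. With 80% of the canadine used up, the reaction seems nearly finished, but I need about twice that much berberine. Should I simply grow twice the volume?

Try heating for about 36 hours before you grow more. Your net yield so far is (50 − 20)/150, or 20%, and 90 µM of the consumed canadine has yet to appear as berberine. Canadine stops being detected after the first step of a four-electron oxidation, so its disappearance comes well ahead of completion. The missing material is probably in intermediates, and the longer treatment can give around four times as much new product.

Divide fresh supernatant among capped tubes with identical air headspace. Assay triplicates at 0, 4, 12, 24, 36 and 48 hours at 98 °C, with berberine standards reaching your theoretical maximum of 170 µM. At each time, subtract the starting berberine and divide by the starting canadine.

Finish when samples many hours apart show no gain beyond replicate error, and count only the deficit left then as lost. The intermediates are an inference, which you can check by seeing whether late berberine gains exceed canadine losses. Size your next culture from your measured plateau, since net yields range from roughly a third to 80%.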